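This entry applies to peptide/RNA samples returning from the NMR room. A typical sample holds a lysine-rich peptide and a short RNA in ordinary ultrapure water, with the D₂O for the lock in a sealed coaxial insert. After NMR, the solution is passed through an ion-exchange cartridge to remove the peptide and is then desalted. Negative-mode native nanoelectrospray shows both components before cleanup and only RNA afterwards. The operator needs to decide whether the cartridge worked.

Read the spectra as usual, as evidence that the cartridge depleted the peptide.

1. Record the spray solvent as H₂O. Dissolved D₂O can nearly erase negative-ion peptide signals while sparing RNA, apparently through sodium adduction, and would call for a matched H₂O run. The sealed insert kept it out of this solution.
2. Compare the spectra at the same settings, because tuning alters intensities. No solvent comparison or finer emitter is needed.
3. Spike a little peptide into a cleaned aliquot, since any claim of removal needs a detection limit.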